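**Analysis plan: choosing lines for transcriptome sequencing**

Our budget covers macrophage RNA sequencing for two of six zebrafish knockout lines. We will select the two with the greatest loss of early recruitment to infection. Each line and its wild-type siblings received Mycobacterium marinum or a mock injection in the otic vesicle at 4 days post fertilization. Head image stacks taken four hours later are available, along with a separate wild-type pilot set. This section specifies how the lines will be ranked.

Rankings will use macrophages inside the vesicle plus those in a surrounding band. At 4 days, recruited cells enter less readily and gather outside, so interior counts could hide defects and misdirect the sequencing. Because support for this is qualitative and no width is validated, we will end the band where infected and mock density profiles meet in the pilot, fixing it before comparing lines. Both compartments will be recorded and summed. For each genotype, we will subtract the mean mock total from the mean infected total, then rank lines by their shortfall relative to siblings.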